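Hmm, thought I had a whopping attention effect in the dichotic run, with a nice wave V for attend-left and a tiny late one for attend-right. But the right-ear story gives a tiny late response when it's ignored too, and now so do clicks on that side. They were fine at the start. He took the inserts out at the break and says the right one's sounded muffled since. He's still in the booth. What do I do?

The right insert is almost certainly blocked or badly seated. Less sound reaching the ear makes wave V smaller and later, and the clicks show that it isn't attention. Fix it while he's still there.

1. Save what you have, mark the break in your log and leave the electrodes on.

2. Take out the right insert and ask whether the room sounds normal in that ear. Check the tip for wax or crushed foam over the bore, and the tube for kinks, moisture or a loose connection.

3. Look in the canal if you have an otoscope and are trained to use it, since reinsertion can push wax inward. If it's clear, fit a fresh tip. Roll it tightly, pull the pinna up and back, insert it fully and hold it while it expands.

4. Run about 2,000 to 4,000 clicks per ear at the original level. You want the right wave V back within about 0.2 ms of its starting latency, at a similar size. Don't turn the level up to compensate.

5. If it's still poor, put the left earphone, with a fresh tip, in his right ear and drive it from the left channel. A normal response implicates the right tube, transducer, cable or channel, so swap in a calibrated spare. A poor one points to the ear itself.

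6. Once clicks recover, repeat everything since the break, with both attention conditions. If time is short, run fewer blocks but keep them balanced.

If his hearing stays muffled with the insert out, stop. Wax is likeliest, but don't dig for it. Have the ear examined today, urgently if the canal looks clear or he has ringing, pain or dizziness.

Exclude the affected dichotic blocks for both ears, because the weaker right story also masked the left less. For the attention effect, compare attended with ignored within the same ear, and add a click check after every reinsertion.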